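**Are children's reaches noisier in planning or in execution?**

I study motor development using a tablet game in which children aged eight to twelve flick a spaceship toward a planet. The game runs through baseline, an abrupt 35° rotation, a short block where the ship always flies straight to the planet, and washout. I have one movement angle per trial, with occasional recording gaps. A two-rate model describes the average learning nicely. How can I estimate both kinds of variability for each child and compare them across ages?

**Best answer:** Allow the fast state's planning noise to increase with its magnitude. Otherwise, extra scatter during early learning can inflate execution variance and conceal most fast planning variance, even though the mean fit looks fine.

**1. Write the model.** Let y be movement angle, u the required compensation, x = [x_s, x_f]ᵀ the slow and fast states, and c = [1, 1]ᵀ. The diagonal matrix A holds retentions, and b holds error sensitivities.

```
y = cᵀx + v,  Var(v) = σ²
x_next = Fx + bu + gv + w
Cov(w) = Q = diag(s², s² + κ²x_f²)
```

With feedback, use F = A − bcᵀ and g = (q−1)b. In your straight-flight block, use F = A, g = qb and u = 0. Fit q, the anticipated fraction of execution noise, between zero and one.

**2. Maximize each child's likelihood.** Run this Kalman filter, with predicted mean m and covariance P:

```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
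K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Substitute m_f² + P_ff for x_f², and use K = 0 at gaps.

**3. Fit two alternatives.** Both have κ = 0. One keeps execution variance constant, and the other uses σ² + λ²(previous error)². Compare AIC, expecting narrow margins.

**4. Examine the residuals, which discriminate better.** Subtract each child's noise-free model trajectory from the angles. Do not use filter innovations. Calculate variance and lag-one autocovariance in moving windows of about 21 trials, average across children, and repeat on simulations from every model. Either changing noise source raises early variance. However, planning noise lingers and increases autocovariance, while execution noise triggers opposite corrections and decreases it. Error-dependent execution noise also predicts a pronounced variance spike at washout.

**5. Check recovery.** Simulate and refit under the competing models to gauge precision and bias.

**6. Report the winner.** For scaling, give σ², s², κ, q and trial-averaged fast planning variance. Avoid one planning percentage, because the share shifts during learning.

Support for scaling is modest and comes from healthy adults, so steps 3 and 4 are essential in children. Fast planning noise may also include deliberate re-aiming, which could itself differ with age.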